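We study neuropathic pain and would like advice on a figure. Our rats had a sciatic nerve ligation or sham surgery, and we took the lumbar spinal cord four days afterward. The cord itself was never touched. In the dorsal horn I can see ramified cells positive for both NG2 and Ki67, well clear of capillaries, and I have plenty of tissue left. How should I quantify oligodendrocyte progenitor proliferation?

First establish which of those cells are microglia. An untouched cord offers no guarantee, since microglia can proliferate, remain ramified and show NG2 without a local lesion. Brain irradiation at 10 Gy raises dividing microglia some eightfold at one week in young adult rats; their share of your count needs measuring directly.

Repeat the stain in both groups with Iba1 included. Collect confocal stacks spaced about 0.5 µm and judge the labeling encircling each Ki67+ nucleus. Tally all Iba1+ cells separately, then plot dividing, nonvascular NG2+/Iba1− cells per cubic millimeter as presumptive progenitors.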